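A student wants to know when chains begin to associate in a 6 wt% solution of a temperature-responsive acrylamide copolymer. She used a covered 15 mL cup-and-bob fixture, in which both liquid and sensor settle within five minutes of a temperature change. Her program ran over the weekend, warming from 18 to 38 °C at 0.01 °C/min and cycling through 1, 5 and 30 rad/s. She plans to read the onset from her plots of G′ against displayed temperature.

Her plan can be assessed by deriving how the temperature axis arises.

1. Let the jacket warm at a constant rate r, so that its temperature is J = J₀ + rt.

2. Approximate the liquid as following the jacket with a lag time a. Its temperature L obeys dL/dt = (J − L)/a. Once the ramp is steady, dL/dt = r, which gives L = J − ra.

3. Give the sensor its own overall lag time b. The same reasoning makes the displayed temperature D = J − rb.

4. Subtract to obtain D − L = r(a − b). If the liquid is slower, transitions appear too warm. If the sensor is slower, as it might be inside a bob heated through the sample, they appear too cool. At 2 °C/min, half a minute of difference is worth a whole degree.

5. Observe that the error shrinks with r. This is why someone using brisk ramps should try several rates and retain the slow plateau. Sensor delay remains a proposed explanation for low onsets, and not all laboratories see them. A thermocouple in the liquid lets any user check the sign.

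6. Insert her conditions. Both parts settle within five minutes, so their lag times cannot differ by more than that. At 0.01 °C/min, the offset is at most 0.01 × 5 = 0.05 °C in either direction. Her ramp is too slow for thermal lag to matter, and it calls for neither a correction nor a rate series.

7. Proceed with the ordinary reading. Fit the low-temperature baseline of G′, mark the first sustained rise above it, and take the displayed temperature there. Confirm that all three frequencies give the same value.

She can report that temperature, with the concentration and heating rate, as the pre-gel association onset she set out to measure.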